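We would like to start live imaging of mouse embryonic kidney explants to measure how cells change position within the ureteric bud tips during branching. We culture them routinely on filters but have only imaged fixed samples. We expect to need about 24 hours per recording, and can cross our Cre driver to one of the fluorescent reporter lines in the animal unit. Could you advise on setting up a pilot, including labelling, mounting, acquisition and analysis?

I'd start with E11.5 to E12.5 kidneys, mosaic nuclear labelling and your usual filter culture on an inverted confocal. Establish normal growth on the microscope before optimising tracking.

1. Choose a nuclear reporter, such as Cre-dependent H2B-GFP, if available. Use mTmG if cell shapes and neighbour exchanges matter more, or tdTomato for bright, sparse cells. With CreER, titrate tamoxifen to label roughly 5 to 10% of tip cells. Constitutive Hoxb7-Cre labels most of the bud, making nuclear labelling and frequent frames more important.

2. Mount on a transparent polyester filter just above a glass-bottomed dish, keeping the air-medium interface. Check working distance with a fixed explant first, since it is a common obstacle. If you can't reach or resolve the cells, use low-volume culture directly on glass within a silicone ring, which also flattens the tissue.

3. Maintain 37°C, 5% CO2 and high humidity, using phenol red-free medium. Let explants settle for a few hours and prewarm the stage. Run a medium-only dish overnight to check evaporation.

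4. Begin with a long-working-distance 20x objective, 2 µm steps through 60 to 80 µm, and stacks every 10 minutes at the lowest usable laser power. Image three or four explants, leaving room for growth. Spinning disk is gentle, while two-photon is better for deeper tips.

5. Include two hours at 3 to 5 minute intervals. Dividing tip cells move into the lumen and daughters can reinsert at separate sites, so slower imaging can lose their identities.

6. Correct drift in Fiji, then track with TrackMate or Mastodon and check tracks manually. Measure positions relative to the advancing tip to separate rearrangement from growth, and treat embryos as your replicates.

Compare branching with each embryo's other kidney in the incubator, and keep an unilluminated explant on the stage. If only imaged kidneys suffer, reduce the light. If everything on the stage suffers, check humidity, temperature and pH.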